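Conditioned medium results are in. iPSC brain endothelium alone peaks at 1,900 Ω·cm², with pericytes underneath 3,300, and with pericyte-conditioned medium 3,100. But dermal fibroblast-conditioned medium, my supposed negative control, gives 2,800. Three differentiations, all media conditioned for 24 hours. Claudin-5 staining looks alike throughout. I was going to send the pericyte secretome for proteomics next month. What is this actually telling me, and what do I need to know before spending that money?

So far, the effect looks soluble but mostly not pericyte-specific, and it may be rescue of a stressed control. Fibroblast medium gives 900 of the 1,200 Ω·cm² gained with pericyte medium, and the remaining 300 may be within your variation. Both cell types could secrete something helpful, or simply deplete something that weakens the barrier, such as serum components or bFGF. Similar claudin-5 staining is unsurprising, since all these monolayers are tight, and doesn't exclude stress.

I would hold the proteomics until you have answered these questions:

- Did you replate with 10 µM Y-27632 for the first 24 hours? Without it, even fresh cells spread poorly and TEER can halve, a loss pericyte medium can restore. If you omitted it, seed with and without it, adding conditioned or control medium after washout. If Y-27632 alone reaches about 3,100 and conditioned medium adds nothing more, you would be paying to study recovery from plating stress.
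- Was the control medium matched? Incubate the same base medium without cells for 24 hours, process it identically, and normalize conditioning to cell number. Check glucose, lactate and pH.
- Is something added or removed? Separate conditioned medium on a 3 kDa filter and add the washed retentate to fresh medium. Activity that transfers and is lost on heating suggests a protein. Otherwise, proteomics may miss it.
- Do pericytes consistently beat fibroblasts? Compare them within each differentiation, across a dilution series, and add an unrelated line such as HEK293.
- Does the gain matter? Measure fluorescein permeability and barrier duration, since passive leak changes little at these resistances.

Go ahead if you find transferable, protein-like activity that improves on a Y-27632-treated control, or if rescue itself interests you. Submit serum-free pericyte, fibroblast and cell-free samples, ideally with an inactive conditioned medium, so that you can shortlist shared factors as well as pericyte-specific ones.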